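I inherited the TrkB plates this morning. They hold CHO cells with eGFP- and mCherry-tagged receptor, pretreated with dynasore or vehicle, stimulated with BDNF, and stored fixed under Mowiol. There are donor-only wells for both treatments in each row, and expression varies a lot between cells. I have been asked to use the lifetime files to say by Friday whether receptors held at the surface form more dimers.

Normally I would take E = 1 − τDA/τD against the matching donor-only wells, but that assumes I am timing eGFP photons. Dynasore glows too, and can survive processing and seep through Mowiol. Its fast decay would weigh most in dim or quenched cells, so matching treatments won't cancel it.

I'll start with the unmasked images. Is there green and red haze between cells? Are treated donor-only lifetimes shorter than vehicle?

I also need cell-free and untransfected wells, with drug and vehicle, mounted and stored the same way. There is too little evidence to assume how much survives our washes. Drug-dependent counts in untransfected cells over total counts in expressing cells gives me f, and the false shortening is roughly f × (τcell − τdrug). Real dimers might take off only 0.2 ns, so I need far less than that.

If the polarisers are available, I'll check that acceptor anisotropy falls along with lifetime. I'll also look for BDNF-induced vesicles.

If drug light dominates, Friday's answer is that FRET is unmeasurable in those wells, and I'll propose dominant-negative dynamin.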